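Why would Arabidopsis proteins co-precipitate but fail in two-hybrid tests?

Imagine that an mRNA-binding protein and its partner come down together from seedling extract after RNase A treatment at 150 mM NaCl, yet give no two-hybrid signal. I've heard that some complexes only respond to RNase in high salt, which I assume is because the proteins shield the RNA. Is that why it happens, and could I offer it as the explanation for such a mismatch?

The effect is real, but shielding is a hypothesis. For CERKL overexpressed in human cells, binding of PABP, HSP70 and RPS3 falls after digestion at high salt, while ordinary digestion or salt by itself leaves them attached. That fits protected RNA. It also fits RNA being cut in ordinary buffer while salt-sensitive contacts keep the proteins together, and the pull-down doesn't distinguish the two.

Applying this to seedlings is an extrapolation, so test it. Take six aliquots of one extract and make two each 150, 450 and 600 mM in NaCl. Next, treat one of each with 100 µg/mL RNase A and mock-treat the other under identical conditions. Precipitate and compare partner-to-bait ratios at each level, trying something in between if salt alone breaks the complex.

A drop that needs both treatments shows that RNA contributes at high salt. That could account for your mismatch, as could a bridging protein or a poorly folded fusion. Run the series first, and propose RNA as an explanation only if digestion lowers the ratio.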